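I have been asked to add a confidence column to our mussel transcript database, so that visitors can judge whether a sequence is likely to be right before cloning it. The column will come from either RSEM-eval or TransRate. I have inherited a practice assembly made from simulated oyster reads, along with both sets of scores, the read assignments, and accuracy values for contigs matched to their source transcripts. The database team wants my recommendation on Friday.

Ordinarily I would take whichever score has the higher Spearman correlation with accuracy, but that blends sequence grading with the treatment of redundancy. Both programs share out ambiguous reads probabilistically. A faithful contig lying within a longer one may get none and score terribly, while my accuracy column still calls it good. A heap of those could pick my winner for me.

So I'll plot score against accuracy and look for a bottom band reaching the accurate end. I'll mark TransRate's minimum values and RSEM-eval's nonpositive ones, then see whether the accurate marked contigs really are contained and nearly readless. Other marked contigs could be true misassemblies.

Then I need two comparisons, one using every matched contig and one omitting anything marked by either program. Each gets a row count, both correlations, and a paired bootstrap interval on their difference. I can't send just the trimmed version, since the scores under test selected its rows.

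If the same program leads twice, I'll recommend it. If the order flips, Friday's note will explain that the choice of column hinges on the bottom-scored sequences.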